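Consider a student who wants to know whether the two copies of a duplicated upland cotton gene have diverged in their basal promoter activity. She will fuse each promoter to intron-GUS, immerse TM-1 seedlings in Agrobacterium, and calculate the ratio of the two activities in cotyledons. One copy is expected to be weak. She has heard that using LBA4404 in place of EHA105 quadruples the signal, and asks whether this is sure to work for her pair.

It is not sure to work. The roughly fourfold advantage is known only for the GhGPX1 promoter, which might itself respond to infection, and a weak promoter could gain much less. LBA4404 also induces the wound marker GhWRKY40 more strongly than EHA105 does. If one copy responded to that stress, the ratio would misrepresent their basal activities.

The student should test both strains with the weaker promoter, 35S intron-GUS, a promoterless construct and mock inoculation, using at least three seedlings each, plus spares. Bacterial density and the day-five harvest must be held constant, as both signal and stress depend on them. She should include 0.01% Tween 20, which improves signal with EHA105 without adding to marker induction. Activity is 4-MU per minute per milligram of protein, minus the same strain's promoterless value. Marker induction over mock is 2^(−ΔΔCt), with GhUBQ7 as the reference.

If the weaker copy clears background with EHA105, she keeps that strain. Otherwise, she adopts LBA4404 only if it boosts that copy and 35S similarly and its marker induction is tolerable. She then measures both copies in the one chosen strain and calculates the ratio.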